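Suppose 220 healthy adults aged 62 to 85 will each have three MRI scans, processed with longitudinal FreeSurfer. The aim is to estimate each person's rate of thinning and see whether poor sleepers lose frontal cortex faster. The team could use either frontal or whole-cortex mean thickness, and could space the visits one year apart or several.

Use frontal thickness and spread the scans over six to eight years. The reason follows from how a slope is measured.

Write a person's thickness, in percent, as y = a + bt + e. True slopes b vary between people with variance S, and the independent scan errors e have variance E. Let d be each scan time's deviation from the mean time, in years, and let T = Σd².

The fitted slope equals b + Σ(de)/T, so its error variance is E/T. The true share of observed slope variance, its reliability, is therefore S/(S + E/T).

Averaging regions helps only if it raises S/E. In practice, mean thickness does about as well as a typical region, probably because S falls along with E. Duration acts directly, since years 0, 1 and 2 give T = 2, while years 0, 4 and 8 give 32.

Estimate frontal S from comparable adults with at least four scans over more than four years, adjusting for age, sex, cohort and scanner. Take E as half the variance of separate-day percentage rescan differences. Then size the study for visits at years 0, 4 and 8.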